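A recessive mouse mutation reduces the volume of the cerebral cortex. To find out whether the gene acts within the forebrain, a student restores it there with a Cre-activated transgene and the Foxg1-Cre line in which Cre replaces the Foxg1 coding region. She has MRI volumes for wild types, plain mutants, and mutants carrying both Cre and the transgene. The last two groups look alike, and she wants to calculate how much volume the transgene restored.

Start from what produces each mean. Plain mutants have volume M. Adding Cre also removes one copy of Foxg1, which the cortex needs for growth. Call the allele's effect in this mutant c, so that mutants with Cre alone have volume

D = M + c.

The activated transgene adds a further amount t, giving

R = M + c + t.

The obvious comparison therefore yields R − M = c + t. This is one equation with two unknowns. A zero fits both an ineffective transgene and a substantial gain cancelled by a loss from the Cre allele. Scanning more of the same mice cannot separate them. Nor can healthy Cre carriers supply c, because mutants may be more sensitive to the missing copy.

She must measure D, using mutant littermates with the same Cre allele and no transgene. Then t = R − D, reported with its confidence interval, and c = D − M. With wild-type mean W, the fraction rescued is (R − D)/(W − D).

That denominator includes any damage from Cre, so partial rescue does not prove that the original defect was repaired. Transgene-only mutants will check for leak.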